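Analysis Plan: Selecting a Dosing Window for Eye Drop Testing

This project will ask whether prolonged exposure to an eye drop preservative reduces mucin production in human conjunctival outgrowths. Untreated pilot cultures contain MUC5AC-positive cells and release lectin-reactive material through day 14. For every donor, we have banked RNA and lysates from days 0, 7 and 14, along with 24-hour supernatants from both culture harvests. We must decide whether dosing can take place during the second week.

The window will be accepted only if untreated cells are still making mucin. Staining and release may continue from reserves after synthesis stops, which could make a harmful preservative appear inert.

We will first express MUC5AC mRNA and full-size protein (approximately 500 kDa upward) relative to each donor's day 0 values. Lysate and supernatant mucin will each be normalized to cell protein. All four must remain measurable and stable across the window, within replicate variation. If control transcript is undetectable, we will revise the culture conditions before testing the preservative.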